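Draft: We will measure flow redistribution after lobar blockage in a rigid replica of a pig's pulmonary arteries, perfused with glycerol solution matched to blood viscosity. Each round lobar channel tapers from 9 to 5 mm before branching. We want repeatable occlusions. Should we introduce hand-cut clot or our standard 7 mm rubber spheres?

Comments: Unrealistic viscosity would be the usual objection, but the fluid is matched. Using beads for a proximal blockage does recall a difficulty in live pigs, where microspheres escape to the periphery and long silk strands are used to obstruct the large arteries. Such escape requires a continuous path wider than the particle. This replica offers none, because a 7 mm sphere meets a 5 mm narrowing before any smaller branch. Silk would add nothing, and uniform spheres will seat more repeatably than hand-cut clot.

1. Record baseline flows.
2. Release one sphere into the chosen lobar channel.
3. Record flows once they are steady.
4. Retrieve the sphere and repeat.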